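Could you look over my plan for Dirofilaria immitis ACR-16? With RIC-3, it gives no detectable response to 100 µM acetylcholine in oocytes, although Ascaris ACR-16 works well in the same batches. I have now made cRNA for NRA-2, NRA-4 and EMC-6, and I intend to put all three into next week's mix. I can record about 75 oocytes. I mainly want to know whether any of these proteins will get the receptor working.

Split that mix up. Helpers that each rescue a receptor can give little or no current when pooled, so your plan could make you discard three useful proteins.

Use five groups of 12 to 15 oocytes. One gets ACR-16 plus RIC-3, three get that baseline plus just one of NRA-2, NRA-4 or EMC-6, and the fifth gets your Ascaris control. Inject 12.5 ng of each cRNA in 50 nL. Compare responses to 100 µM acetylcholine on matching days, continuing to at least day three, and look for tens of nanoamperes.

NRA-2 has the best support, but the ranking is uncertain, so confirm your best group with another frog's oocytes. Only then add a further helper, and retain it only if the current exceeds that of the best single addition. This applies even to NRA-2 with NRA-4. Equalize total RNA with an unrelated cRNA so that you can tell interference from overload.

If no single addition works, try pairs. If currents stay tiny, substitute the large intracellular loop from the Ascaris receptor and repeat the screen.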